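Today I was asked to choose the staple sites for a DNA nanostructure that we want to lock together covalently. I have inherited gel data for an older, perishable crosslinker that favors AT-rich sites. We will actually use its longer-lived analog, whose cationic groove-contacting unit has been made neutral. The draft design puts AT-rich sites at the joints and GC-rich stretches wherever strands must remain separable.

I should test the analog on both joint and separable sequences before fixing the layout. That cationic unit may have anchored the old reagent at AT sites while barring GC sites. Without it, the preference could flip, locking exactly the wrong regions despite intact reactive groups. I'll run both reagents on matched AT-centered and GC-substituted duplexes in one buffer, below saturation, and rank each reagent's sites by the crosslinked share of total band intensity. Precedent for flipping is thin, so I'll place the joints according to the analog's measured ranking.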